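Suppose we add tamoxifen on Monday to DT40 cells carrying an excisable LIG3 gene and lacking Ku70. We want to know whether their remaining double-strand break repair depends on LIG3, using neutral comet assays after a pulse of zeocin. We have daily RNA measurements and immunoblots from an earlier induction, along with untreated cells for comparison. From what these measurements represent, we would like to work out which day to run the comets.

Excision stops transcription, but existing enzyme remains, so RNA loss comes too early to mark depletion.

A blot counts whatever binds the antibody:

Band signal = active LIG3 + inactive LIG3 + cross-reacting material.

Only the first term matters for repair. Either of the others might explain why the band persists when activity collapses by days 2 to 3. Since apoptosis starts near day 4, requiring zero signal forfeits the experiment.

We therefore need a readout of catalysis. Incubate 0.5 to 2 µg of whole-cell extract with 50 ng of cohesive-ended linear plasmid, ATP, and magnesium for one hour at 25°C. Ligation changes gel mobility, giving:

J = (circles + dimers + multimers)/(those products + linear substrate).

LIG1 and LIG4 contribute little to J, despite their roles inside cells. Thus, if induced extract matches a tenfold dilution of control, roughly a tenth of LIG3 activity remains.

It follows that the comets belong after J bottoms out and before apoptosis climbs, typically on Thursday (days 3 to 3.5), with or without a band. Cellular repair may still be normal through LIG1. Laboratories do not all find the same pattern, so measure J and apoptosis daily to check yours.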